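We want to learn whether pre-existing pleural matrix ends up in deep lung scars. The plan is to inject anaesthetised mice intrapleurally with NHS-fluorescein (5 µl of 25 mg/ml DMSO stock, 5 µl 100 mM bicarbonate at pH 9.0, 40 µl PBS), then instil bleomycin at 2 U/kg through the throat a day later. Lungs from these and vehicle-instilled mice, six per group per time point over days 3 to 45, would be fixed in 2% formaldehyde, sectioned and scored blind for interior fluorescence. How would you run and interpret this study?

The design depends on the label being fixed at the surface before injury begins. Free dye or labelled pleural fluid proteins could move inward regardless of injury, but they would have to persist in the interior through tissue processing to obscure the result. NHS esters react with nearby amines or hydrolyse within minutes to hours, so very little reactive dye should remain a day later, and hydrolysed dye cannot attach covalently to a new scar. Soluble labelled proteins should largely drain through lymphatics and become diluted. Any injury-independent spread will also appear in the vehicle group, so it is unlikely to explain a clear bleomycin effect.

Scar collagen and macrophages also autofluoresce in the green channel, which vehicle lungs would not fully reproduce. This matters mainly if the transferred signal is faint. A few bleomycin-treated mice without dye will set the threshold, and anti-fluorescein staining read in far red can confirm the label.

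The study can run essentially as planned. Confirm in lungs collected at the time of instillation that labelling forms a thin pleural rim, and exclude needle injuries. Inflate and fix lungs consistently, image at constant settings in a buffered mountant, and measure fluorescence against distance from the nearest pleura, including the fissures. Co-stain for collagen and macrophages to separate extracellular deposits from ingested label. If vehicle lungs retain a surface rim while bleomycin lungs accumulate extracellular, fibrillar label in deep scars, the reasonable reading is that pre-existing pleural material has been incorporated, especially if the surface signal falls in parallel. That would not establish the transport mechanism or the fraction of scar supplied, and fading towards day 45 could simply reflect turnover.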